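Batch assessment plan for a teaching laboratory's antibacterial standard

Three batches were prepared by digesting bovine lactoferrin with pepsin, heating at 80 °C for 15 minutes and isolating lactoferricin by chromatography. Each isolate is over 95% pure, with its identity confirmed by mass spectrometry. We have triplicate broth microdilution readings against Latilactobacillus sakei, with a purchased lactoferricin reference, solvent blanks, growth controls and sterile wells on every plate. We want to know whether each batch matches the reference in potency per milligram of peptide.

Heat inactivation of pepsin is a concern when the material being judged is a crude hydrolysate. Its activity may come from larger fragments or from peptides acting together, and can fall sharply on heating even though lactoferricin survives. Such digests are better stopped by adjustment to pH 8.0.

Here the test material is purified lactoferricin, which tolerates the treatment. The rest of the digest has been removed, and no claim will be made about it. The heating step will therefore stay, and the existing readings will be analysed in the ordinary way.

1. We will accept a plate only if its sterile wells remain clear, its growth controls grow normally and its solvent blanks show no inhibition.
2. We will express all concentrations as mass of peptide per millilitre, on the same basis for the batches and the reference.
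3. After subtracting the sterile-well background, we will calculate percentage inhibition as 100 × (1 − sample optical density ÷ growth-control optical density).
4. We will record the minimum inhibitory concentration (MIC) as the lowest concentration giving at least 50% inhibition. The report will state this endpoint, since complete inhibition may require more peptide.
5. We will divide each batch MIC by the reference MIC from the same plate and take the median of the three ratios.
6. We will accept batches with a median ratio from 0.5 to 2, because one twofold dilution is within normal assay variation. Any batch outside that range will have its peptide content checked and its assay repeated, and will be withheld if the difference persists.

Accepted batches will be labelled with their purity, MIC, test strain and medium. Those values will describe the isolated peptide against this strain in broth.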